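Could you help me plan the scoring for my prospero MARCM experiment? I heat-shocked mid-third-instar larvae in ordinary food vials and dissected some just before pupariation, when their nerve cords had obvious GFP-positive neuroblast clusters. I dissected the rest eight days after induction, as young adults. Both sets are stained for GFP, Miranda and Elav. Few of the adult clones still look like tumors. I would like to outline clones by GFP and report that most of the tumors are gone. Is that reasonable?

Go ahead with your GFP outlines, and report the loss as real. The reporter becomes misleading when late-induced clones sit for about a week in animals prevented from pupariating. Their neuroblasts then linger in a quiescent-like state, often with Miranda but without GFP. Your flies reached adulthood, so they went through metamorphosis, during which most late-induced prospero tumors do disappear by differentiation. You have no need for a labelling correction.

Image complete nerve cords with consistent settings, and code the files so that you score without knowing the vial. Segment the green clones, then classify each by whether it contains multiple Miranda-positive neuroblasts. Record tumors per cord and neuroblasts per tumor at both stages, keeping animals with no tumors in the dataset.

Compare stages using the animal as your replicate, and give the proportion of tumor-bearing animals with a confidence interval. Use the Elav channel to describe the neurons in the adult clones, and list any persisting tumors separately, since your claim concerns most tumors and allows exceptions.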